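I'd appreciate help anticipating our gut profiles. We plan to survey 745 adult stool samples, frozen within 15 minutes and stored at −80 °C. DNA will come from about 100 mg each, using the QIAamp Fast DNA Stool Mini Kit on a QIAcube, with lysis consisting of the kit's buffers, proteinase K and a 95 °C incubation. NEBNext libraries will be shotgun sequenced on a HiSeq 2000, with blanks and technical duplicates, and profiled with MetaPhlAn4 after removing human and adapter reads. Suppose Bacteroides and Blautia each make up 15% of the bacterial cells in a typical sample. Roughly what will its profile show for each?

Suppose the survey finishes with clean blanks and closely matching duplicates, yet the abundances are wrong. Blanks reveal added DNA, and duplicates reveal inconsistent handling. Neither reveals DNA that is consistently left behind, so the search has to run backwards through the workflow for a selective loss.

Profiling is an unlikely source of a large error. MetaPhlAn4 covers both genera well and uses length-normalised marker coverage, which approximates relative genome copies, so differences in genome size largely drop out. Library preparation may add some bias, but both genera have moderate GC content, making a severalfold distortion unlikely. Rapid freezing also leaves little time for the community to change.

That leaves lysis, which here includes no bead beating. Bacteroides is Gram-negative and opens readily with detergent, proteinase K and heat. Blautia has a thick Gram-positive peptidoglycan wall that proteinase K does not efficiently digest. The 95 °C incubation helps, but many cells are likely to remain intact and be discarded with the debris. Even a twofold recovery difference would spoil the expected equality, and a severalfold difference is likely with this procedure.

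As a rough illustration, suppose recovery is 90% for Bacteroides, 15% for Blautia and 45% for the remaining community. From 100 cells, these groups contribute 13.5, 2.25 and 31.5 genomes. After normalisation, Bacteroides is about 29% and Blautia about 5%. Bacteroides rises because the poorly lysed organisms shrink the total.

The typical profile should therefore show Bacteroides well above 15% and Blautia well below it, roughly 25 to 35% and 2 to 6%, with the exact values depending on the rest of the community. Before processing all 745 samples, add bead beating ahead of the QIAcube, compare a few stools with and without it, and include a whole-cell mock community containing tough Gram-positive organisms. A purified DNA standard would bypass the faulty step.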